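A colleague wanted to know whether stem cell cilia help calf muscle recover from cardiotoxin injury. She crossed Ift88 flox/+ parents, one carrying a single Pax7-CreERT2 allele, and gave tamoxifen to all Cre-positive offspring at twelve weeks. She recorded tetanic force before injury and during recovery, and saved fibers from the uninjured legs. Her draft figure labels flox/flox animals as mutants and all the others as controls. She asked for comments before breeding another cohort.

The most important revision is to split the control group. About two thirds of it should be flox/+, and deleting a single Ift88 allele in adult muscle stem cells can leave fewer of them ciliated and weaken repair. Those mice are a partial-loss group.

If they make up a fraction p of controls and have a fraction h of the knockout deficit, the figure shows only (1 − ph) of the true difference. Supposing h were 0.5, she would lose a third of the effect and need about 2.25 times as many mice per group. Even having three times as many controls stops compensating once h passes roughly 0.3.

I recommend the following steps.

1. Compare flox/flox mice with +/+ littermates, keeping both groups Cre-positive and tamoxifen-treated. Show heterozygotes separately or omit them.
2. Express tetanic force on days 7 and 14 as a fraction of each animal's preinjury value. Take the effect from the difference between groups, because controls may not have recovered fully either.
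3. Treat this cohort as a pilot. For 80% power at 5% significance, the next needs n ≈ 16(SD/difference)² per group. Breed about 8n pups, since each required genotype appears in one pup out of eight.
4. Stain the uninjured fibers for PAX7 to identify stem cells, detyrosinated tubulin to show the ciliary shaft, and FOP to locate its base. Count a cilium only when there is a shaft, as FOP remains without one.
5. Examine about 20 fibers per mouse in at least four mice per genotype. Classify cilia as absent, shorter than 1 µm, or longer, and compare percentages per mouse. Simply spotting some cilia would miss partial loss.
6. Estimate h as (control − heterozygote)/(control − knockout).

The size of the heterozygote deficit rests on little evidence, so her own estimate will be useful. However, a nonsignificant difference among a few animals would not justify merging the groups again.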